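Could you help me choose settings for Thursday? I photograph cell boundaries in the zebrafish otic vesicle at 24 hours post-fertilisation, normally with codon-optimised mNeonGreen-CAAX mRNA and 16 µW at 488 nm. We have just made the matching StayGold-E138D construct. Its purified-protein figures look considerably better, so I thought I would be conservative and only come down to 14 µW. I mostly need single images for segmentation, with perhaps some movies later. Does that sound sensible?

Start at about 32 µW. In embryos like yours, E138D gives roughly half the signal of mNeonGreen, so even your conservative setting would leave you more than twofold short. Purified-protein figures do not tell you how much fluorescent protein an embryo accumulates. mBaoJin is also dimmer than mNeonGreen, and mStayGold only matches it. The benefit of all three is slower bleaching.

That factor comes from one confocal, so check it on yours:

1. Inject about 40 pg of either green mRNA with 40 pg of mScarlet3-CAAX mRNA at the one-cell stage.
2. Image three fields in about 20 embryos per construct at identical settings.
3. Subtract laser-off backgrounds and average the green/red ratios within each embryo.
4. Divide the E138D mean by the mNeonGreen mean to get B. Use 16 µW divided by B, staying below saturation, and confirm that boundaries segment as usual.

Please don't underexpose single images to avoid bleaching. E138D should outlast mNeonGreen even at doubled power. For the movies, I would make mStayGold and start at 16 µW.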